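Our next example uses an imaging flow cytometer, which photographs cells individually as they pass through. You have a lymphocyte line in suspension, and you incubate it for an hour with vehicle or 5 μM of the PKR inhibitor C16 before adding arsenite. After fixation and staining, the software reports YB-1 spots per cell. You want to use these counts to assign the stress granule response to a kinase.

Most people would compare spot counts and read any decrease as PKR dependence. But this pretreatment can erase most granules without weakening eIF2α phosphorylation, even under HRI-driven stress. Like actinomycin D, it relocates nuclear HuR and TIA-1 to the cytoplasm.

So add DNA and HuR stains, run drug-only tubes too, and measure phospho-eIF2α. For each event, take mean HuR in the nuclear mask over mean HuR in the cytoplasmic mask. Ratios below vehicle reveal the shift associated with suppression. That association comes from one epithelial line, so verify it here and test PKR genetically.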